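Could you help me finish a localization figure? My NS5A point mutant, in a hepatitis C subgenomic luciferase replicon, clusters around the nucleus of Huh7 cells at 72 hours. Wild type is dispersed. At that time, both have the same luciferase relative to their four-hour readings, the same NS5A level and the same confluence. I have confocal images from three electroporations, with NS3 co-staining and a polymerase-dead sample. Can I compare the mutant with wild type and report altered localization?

Yes, compare the mutant directly with wild type, using the images you already have.

Extra controls become necessary when a mutant replicates poorly, because having less RNA and protein can itself change the staining. You would then image unrelated mutants with equally reduced replication and protein beside it. Your mutant equals wild type on both measures at the imaging time, so wild type already provides the right comparison.

1. Code the image files so that whoever analyzes them does not know the genotype.

2. Set the background threshold from the polymerase-dead sample. Apply the same detection settings to both replicons within each experiment.

3. Select NS5A-positive cells at random, so that striking examples are not favored. Outline each cell and its nucleus.

4. Measure the shortest distance from each NS5A punctum to the nuclear outline, and take the median for each cell.

5. Count puncta per cell as a separate readout. Tightly packed puncta may merge, so inspect the segmentation before interpreting a lower count.

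6. Repeat the measurements for NS3 to learn whether another replication component moves with NS5A.

7. Summarize the cells within each electroporation, and compare genotypes using the three experiments as your replicates. Show the size of the shift and its uncertainty, with the luciferase and protein data alongside.

Your cultures were equally confluent, so crowding gives you no reason to redesign the experiment. You also do not need plasmid expression for this claim. It would address the separate question of whether clustering can occur without replication.

If the measurements bear out your impression, report that the substitution redistributes NS5A without detectably changing replication at 72 hours. NS5A localization findings have been mixed across laboratories and expression systems, so check that the shift appears in each electroporation, and name the replicon and cell line in your conclusion.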